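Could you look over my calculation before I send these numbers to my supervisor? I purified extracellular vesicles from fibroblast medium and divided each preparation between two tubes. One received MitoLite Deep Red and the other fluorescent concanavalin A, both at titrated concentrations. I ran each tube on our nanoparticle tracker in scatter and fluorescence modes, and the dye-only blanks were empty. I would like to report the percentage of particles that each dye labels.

Go ahead with the ordinary calculation. Concanavalin A can nearly erase MitoLite detection when the two are incubated with vesicles together, which is why double labeling calls for MitoLite first. Your dyes were in separate tubes, so neither could interfere with the other.

For each tube, divide the fluorescent particle concentration by that tube's scatter concentration and multiply by 100. Report the mean and spread across preparations for each dye. These are already single-stain measurements, and they answer your question without any restaining or correction.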